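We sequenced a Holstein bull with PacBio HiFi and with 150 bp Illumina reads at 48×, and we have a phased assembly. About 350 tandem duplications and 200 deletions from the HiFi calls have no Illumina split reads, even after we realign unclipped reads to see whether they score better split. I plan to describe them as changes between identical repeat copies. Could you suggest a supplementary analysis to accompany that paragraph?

Test that description first. A distinctive junction also goes unsupported when few correctly sequenced reads cross it. In human data, expect this for roughly three quarters of unsupported duplications. Cattle may differ, so measure your own fractions.

For variants at least 4 kb apart, assemble allele-separated HiFi reads with 2 kb flanks. Require one event of the expected size, three or more closely matching spanning reads, and no residual variants, because consensus errors imitate both novelty and bad sequencing.

Align every breakpoint-crossing 150 bp window to the local reference, with and without just that variant. The fraction scoring better with it is the expected support. Below 0.3, the junction is uninformative, while 0.5 or more makes it distinctive.

Next, map the Illumina reads to your alleles and count those crossing a breakpoint without mismatches or indels. Ordinary depth includes noisy reads and other repeat copies, so it cannot substitute. A distinctive junction with under about five, well below your supported variants, suggests poor sequencing.

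Cross-tabulate both measures for each variant type. Finally, simulate matching reads from your assembly. Poorly sequenced but distinctive junctions should gain support.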